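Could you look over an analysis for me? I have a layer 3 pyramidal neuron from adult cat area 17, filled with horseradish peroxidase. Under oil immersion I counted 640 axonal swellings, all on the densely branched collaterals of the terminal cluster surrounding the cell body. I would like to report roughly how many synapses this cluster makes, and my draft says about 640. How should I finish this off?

Keep your estimate of about 640.

Equating swellings with synapses causes trouble when a count includes the long, straight segments that join one cluster to another. Only about half of the swellings there are synaptic, while the others hold mitochondria without vesicles, so that part of a count is multiplied by about 0.55. All of yours lie inside a terminal cluster, where almost every bouton in this cell type forms a synapse.

I would finish the work as follows.

1. Mark the cluster's boundary on your drawing, so that readers can see what the number covers.
2. Record the sizes of the swellings and the smallest you accepted.
3. Multiply the count by a synaptic fraction of about 1, which gives about 640 synapses.
4. Describe the result as a light-microscope estimate for the local cluster.

The nearly one-to-one relationship rests on limited material, although that material matches your species, cell type and label. If you want your own check, follow some boutons through serial electron microscope sections and look for vesicles and a postsynaptic density.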